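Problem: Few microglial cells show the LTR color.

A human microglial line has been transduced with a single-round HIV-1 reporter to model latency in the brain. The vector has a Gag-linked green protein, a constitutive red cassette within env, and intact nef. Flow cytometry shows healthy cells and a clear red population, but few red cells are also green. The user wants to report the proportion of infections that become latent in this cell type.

Calling every red-only cell latent could credit microglia with silence caused by the vector. A cassette in the tat/rev intron can sharply reduce both products even though their exons are intact. Scarce Tat lowers transcription, and scarce Rev restricts export of the RNA encoding the green protein.

Work through these steps, giving priority to the first.

1. Relocate the cassette downstream of the second tat and rev coding exons, around the env/nef boundary, giving up Nef. Inactivate env with its own internal deletion. Retain the splice sites, Rev response element, polypurine tract and 3′ LTR.
2. Transfect both versions alongside the unmodified parent. Quantify spliced tat/rev by RT-qPCR, normalized to gag. Then assay tat and rev individually, since a healthy total can conceal low rev even after relocation.
3. Transduce at several doses. Divide double-positive cells by all red cells to obtain the active fraction, and plot it against the percentage of red cells. Latency falls as dose rises, probably because extra proviruses contribute Tat. Compare versions across their shared infection range by Deming regression, which allows for error on both axes.
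4. Take repeated readings. If activated primary T cells serve as your comparator, follow them past day five, because early silence often ends by then. Establish the timing in microglia separately.
5. Provide Tat and Rev in trans, one at a time. In a deficient vector, Tat should raise the active fraction and flatten the dose curve, while Rev mainly restores output after stimulation.
6. Try an ordinary stimulus suited to the line. A poor response with low tat/rev RNA suggests a defect. Rescue by an activator plus a histone deacetylase inhibitor does not clear the vector, since that combination can override Tat deficiency.

The evidence covers few constructs and laboratories disagree, so let these controls decide for microglia. If you need Nef, validate any design retaining it against its parent first.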